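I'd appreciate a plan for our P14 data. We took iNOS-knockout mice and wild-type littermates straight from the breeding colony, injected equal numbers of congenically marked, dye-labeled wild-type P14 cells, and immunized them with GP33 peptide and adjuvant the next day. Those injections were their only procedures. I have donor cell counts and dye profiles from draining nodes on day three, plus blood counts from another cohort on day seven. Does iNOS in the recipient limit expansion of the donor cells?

You can use the ordinary comparison between recipient genotypes.

Wild-type cells in an iNOS-deficient host call for extra care when that host has been irradiated, as in a marrow chimera. Its inflamed nodes may then fail to trap lymphocytes, which can turn an apparent increase in expansion into a decrease. Your recipients had only a cell transfer and an immunization. Intact knockouts are expected to swell normally, so that concern gives you no reason to add cohorts or delay.

1. Identify live, single CD8 cells bearing the donor marker, using the same gates throughout and with genotype hidden.

2. Multiply their fraction of live cells by the total live count from the same draining nodes. Treat each recipient as one observation.

3. Take natural logs and compare genotypes with Welch's t-test. If you ran several batches, use a linear model that includes batch. Exponentiate the knockout-minus-wild-type difference and its confidence limits to obtain the fold effect.

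4. Summarize dye dilution for each mouse and compare it between genotypes. More cells together with more divisions supports greater proliferation. More cells with similar profiles leaves survival or migration as possible contributors.

5. Analyze day-seven donor cells per volume of blood in the same way as the node counts. This shows whether an early difference persists once effectors circulate.

6. Plot individual mice with geometric means and intervals, and report the direction you find.

If donor cells accumulate and divide more in knockouts, conclude that recipient iNOS limits their expansion under this immunization. If the ratio is close to one with a narrow interval, any effect is small. Use the word "recipient" in your claim, since these animals lack iNOS in both their own leukocytes and their stroma.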